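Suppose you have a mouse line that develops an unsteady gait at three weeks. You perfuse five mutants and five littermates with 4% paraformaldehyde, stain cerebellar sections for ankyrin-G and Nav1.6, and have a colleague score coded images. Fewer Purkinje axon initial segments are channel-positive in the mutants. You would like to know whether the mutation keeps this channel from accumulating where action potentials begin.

Restain with glyoxal fixation and a better antibody before you claim even that Nav1.6 is reduced. Paraformaldehyde probably masks epitopes, and a weak antibody leaves segments looking empty. The undercount can differ between genotypes, so coding the images won't protect you. Your whole deficit may vanish.

Perfuse new animals with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. Pick your antibody and dilution on control sections. Co-stain for Kv1.2, which marks the basket cell pinceau around each Purkinje initial segment, because ankyrin-G crowds the granule layer and confuses identification. Check that both genotypes have pinceaux. Then, for each mouse, take 100 times the Nav1.6-positive segments divided by all Kv1.2-identified segments. Nearly all should be positive in controls. If they aren't, improve detection before comparing.

We don't know how much of the benefit comes from glyoxal itself, but you can check by changing only the fixative. And remember that equal fractions can conceal a smaller sodium current, so questions about function need recordings.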